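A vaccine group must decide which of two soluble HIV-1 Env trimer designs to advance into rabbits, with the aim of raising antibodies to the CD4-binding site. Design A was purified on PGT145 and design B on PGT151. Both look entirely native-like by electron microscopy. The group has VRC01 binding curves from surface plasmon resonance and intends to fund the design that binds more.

Every Env harvest is a mixture of glycoforms, which antibody columns retain unequally. If glycoform i has abundance f(i), recovery r(i) and VRC01 binding b(i), then

measured binding = Σ f(i)r(i)b(i) / Σ f(i)r(i).

Recovery and binding belong to the same whole molecule, so they can covary however distant the two epitopes are. The ranking therefore confounds design with column, and PGT145 may put A at a disadvantage, although that direction needs checking in each genotype. Before choosing, purify both designs on one less selective column, such as 2G12, apply identical size exclusion, and remeasure VRC01 at matched trimer capture.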